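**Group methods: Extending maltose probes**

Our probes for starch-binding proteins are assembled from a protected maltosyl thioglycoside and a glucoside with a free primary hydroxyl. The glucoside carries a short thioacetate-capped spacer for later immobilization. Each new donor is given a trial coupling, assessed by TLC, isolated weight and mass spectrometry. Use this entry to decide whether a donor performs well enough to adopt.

A quick trial with everything in one flask could wrongly condemn a good donor. NIS/TfOH or p-TolSCl/AgOTf probably also attacks the spacer's thioester, leaving very little trisaccharide from partners capable of roughly 70%. Judge donors only after activating them separately.

1. Dry the donor without acceptor over 4 Å sieves in dichloromethane (0.1 M) for 30 minutes, since water competes for it. Chill to −78 °C to preserve the activated species.
2. Add 3 equivalents of AgOTf in 1:1 ether/dichloromethane and, after five minutes, 1.0 equivalent of p-TolSCl. Matching it to the donor leaves none to damage the spacer.
3. Establish by TLC that no donor remains. This is the decisive check, because remaining donor may signal unspent promoter.
4. Feed in 0.9 equivalent of acceptor solution along the wall so that it arrives cold. Allow an hour to reach −20 °C, then neutralize with diisopropylethylamine when it is consumed.
5. Verify the mass and the thioester carbon near 195 ppm. Support for this approach covers few substrates, so each new pair needs its own confirmation.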